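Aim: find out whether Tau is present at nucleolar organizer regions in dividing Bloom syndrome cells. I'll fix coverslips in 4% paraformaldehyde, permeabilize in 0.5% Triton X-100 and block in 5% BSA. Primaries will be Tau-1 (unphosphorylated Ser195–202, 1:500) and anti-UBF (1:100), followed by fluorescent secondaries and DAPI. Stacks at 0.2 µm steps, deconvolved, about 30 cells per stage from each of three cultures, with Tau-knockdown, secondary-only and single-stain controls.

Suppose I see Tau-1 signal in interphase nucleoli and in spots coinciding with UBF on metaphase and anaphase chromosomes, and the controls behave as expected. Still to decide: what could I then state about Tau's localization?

Let's follow Tau from the cell to the image. Paraformaldehyde fixes it, Triton opens access and may remove some soluble protein, and Tau-1 then detects only molecules unphosphorylated at its epitope.

Since Tau phosphorylation rises in mitosis, we could be leaving a sizeable pool unseen. That would undermine a negative result or a comparison of amounts between stages. Here we have a positive signal, and invisible Tau cannot create spots, so the evidence for its presence stands.

Could the spots be something else? Loss of signal on knockdown argues against cross-reactivity, while the secondary-only and single-stain controls address background and bleed-through. Chance overlap is also unlikely to keep picking out discrete UBF foci in three dimensions, and UBF stays on organizer regions through mitosis, making it the right landmark.

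We can therefore state that Tau unphosphorylated at the Tau-1 epitope is present in interphase nucleoli and colocalizes with UBF at nucleolar organizer regions in metaphase and anaphase in these Bloom syndrome cells. That answers our question at light-microscope resolution. It leaves open whether phosphorylated Tau is there too, whether Tau binds ribosomal DNA or UBF directly, and whether the pattern depends on BLM deficiency.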